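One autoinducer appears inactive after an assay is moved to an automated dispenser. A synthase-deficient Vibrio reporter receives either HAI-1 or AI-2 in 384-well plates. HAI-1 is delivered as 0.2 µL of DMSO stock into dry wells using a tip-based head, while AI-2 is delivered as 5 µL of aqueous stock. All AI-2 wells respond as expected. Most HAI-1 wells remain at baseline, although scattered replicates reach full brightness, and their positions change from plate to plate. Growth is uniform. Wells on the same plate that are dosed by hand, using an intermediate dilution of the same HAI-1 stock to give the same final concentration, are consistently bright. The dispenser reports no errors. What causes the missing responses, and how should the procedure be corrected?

The 0.2 µL dose is almost certainly failing to transfer from the tips into the dry wells. A droplet that small often stays on the tip unless it touches liquid or the well bottom, so slight differences in tip height, plate flatness and static produce shifting, all-or-nothing responses. The hand-dosed wells show that the stock and reporter work, and most heads do not verify delivery, so no error appears.

The best correction is to dispense HAI-1 in 5 µL, the volume that already works for AI-2. Dilute the DMSO stock 25-fold into assay medium, which preserves both the dose and the final solvent concentration (0.4% in a 50 µL assay). Prepare this intermediate just before use, at about pH 7 or slightly below, because HAI-1 hydrolyses in alkaline solution. Reduce the culture volume to compensate, and match DMSO in the AI-2 and vehicle wells. Spin the plate briefly, add cells promptly and shake.

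If neat DMSO stock must be used, add 10 to 20 µL of medium first and dispense with the tips submerged, using a slow DMSO liquid class and about three mixing cycles. Check that 0.2 µL is within the head's rated range. If dry, predosed plates are essential, acoustic dispensing is better suited.

To confirm the cause quickly, hand-dose a few dark wells on a fresh assay plate, which should then light up. To validate the fix, dispense fluorescein in DMSO by the original and revised methods, bring the wells to equal volume with pH 8 to 9 buffer and read fluorescence. Aim for no missed wells and a CV below 10%. Dropouts that persist with submerged tips point to failed aspiration, so check source volume, bubbles and tip seating.

Any test compounds delivered by the same 0.2 µL step should be rerun, since their negative results may also be missed doses.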